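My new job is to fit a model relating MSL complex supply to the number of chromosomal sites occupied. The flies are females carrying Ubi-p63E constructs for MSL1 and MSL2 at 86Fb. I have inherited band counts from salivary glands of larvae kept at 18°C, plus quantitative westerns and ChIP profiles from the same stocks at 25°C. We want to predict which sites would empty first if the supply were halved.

Every occupancy value needs a protein level attached, and I have none for the band counts. Borrowing the 25°C westerns would assume that genotype fixes abundance. Yet these Ubi-driven proteins can accumulate to higher levels at 18°C, even though GAL4/UAS output generally drops there. I could end up crediting too little protein with filling weak sites, and so predict that they survive halving.

I know of no conversion factor, and support for the effect is limited to one genotype and insertion site. I will therefore request independent rearings at both temperatures, then blot female glands for both proteins beside wild-type male glands and twofold dilutions. For each protein, R is the loading-normalized signal at 18°C divided by that at 25°C. If the confidence interval for log R clears zero on the positive side, the cold larvae belong further along my dose axis.

Above all, I need band counts at 25°C, at unchanged copy number, before pooling cytology with ChIP. Until they arrive, I will fit only the warm-reared data.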